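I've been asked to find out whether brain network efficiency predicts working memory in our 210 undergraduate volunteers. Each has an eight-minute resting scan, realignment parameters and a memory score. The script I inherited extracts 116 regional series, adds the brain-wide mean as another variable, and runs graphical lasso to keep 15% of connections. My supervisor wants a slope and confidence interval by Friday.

The usual reasoning is that partial correlations condition on everything in the model, so including the global signal takes care of it. With graphical lasso, though, I should expect that extra variable to leave the relationship between motion and efficiency unchanged. Regressing the signal out beforehand is what reduces it. Our 15% sits inside the motion-sensitive range of about 5–25%, and only denser graphs largely escape. If restless students also score poorly, my slope could partly describe restlessness.

I'll first remove drift, white matter and cerebrospinal fluid signals, and 24 motion terms: six realignment parameters, their previous values, and the squares of both. That won't be enough, even if I censor bad frames.

Then comes the essential edit. I'll delete the added variable, fit x = a + b·g + e to each region with g as the global signal, and give graphical lasso the residuals e. Because this can distort differences between people, I'll also carry along a version without it.

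I'll tune each student's penalty to matched densities from roughly 2% to 50%, remembering that matching alone doesn't cure motion dependence. At every density, I'll correlate efficiency with mean framewise displacement in both versions. To test the difference, I'll bootstrap students, using the same resample for both correlations.

Friday's slope will come from efficiency ~ memory + mean displacement + mean connectivity, the last being each student's average pairwise correlation. Adjusting here works better than adjusting edges, and doing both has no clear advantage. I should warn that it could absorb a real effect if movement tracks memory, and that leftover motion associations may be partly neural.

The evidence about the extra variable is narrow, and its explanation is unsettled. Perhaps the penalty suppresses its edges. I can run the old script to see whether it gains any, and whether any regional edges change.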